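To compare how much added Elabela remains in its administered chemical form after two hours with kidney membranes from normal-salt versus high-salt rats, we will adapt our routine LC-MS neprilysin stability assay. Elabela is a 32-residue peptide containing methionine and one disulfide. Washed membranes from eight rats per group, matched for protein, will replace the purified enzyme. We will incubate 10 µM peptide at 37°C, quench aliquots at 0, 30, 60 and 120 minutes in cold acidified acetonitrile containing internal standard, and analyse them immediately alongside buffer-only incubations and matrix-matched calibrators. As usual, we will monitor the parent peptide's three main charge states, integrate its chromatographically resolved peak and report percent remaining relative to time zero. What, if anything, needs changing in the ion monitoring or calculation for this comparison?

The quantity required is the fraction of Elabela still in its administered form. If one group's membranes remove that form faster, its parent signal, divided by the internal standard, will fall faster. The question is whether the same result could arise with equal amounts of unchanged peptide remaining.

Membranes allow more reactions than purified neprilysin does. Methionine may oxidise, the disulfide may open or exchange with protein thiols, and other peptidases may cleave the chain. These would confound a measurement of neprilysin activity, but each is a real loss of the administered form. Adding oxidised ions to the parent signal, or reducing samples before analysis, would therefore count altered peptide as unchanged.

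Altered peptide could also be counted accidentally. Oxidation adds 16 Da and is readily distinguished, whereas disulfide reduction adds only 2 Da, or 0.33 m/z at a charge of six, so the isotope envelopes overlap. Mass selection alone might merge them. However, opening the ring is expected to shift retention, and the integration is restricted to a chromatographically resolved parent peak.

The signal could instead change without any chemical conversion, because high-salt membranes might alter recovery, ion suppression or the charge distribution. Each incubation is divided by its own time zero, which cancels a constant proportional difference between preparations. Monitoring three charge states limits sensitivity to redistribution, while the internal standard and matrix-matched calibrators address drift and nonlinear response. Acidified acetonitrile should disrupt reversible membrane binding, and the buffer-only incubations reveal background instability and loss to the tubes.

Finally, conversion after sampling could be mistaken for conversion during incubation. The cold acidic quench suppresses both proteolysis and thiol exchange, and immediate analysis leaves little time for further oxidation.

The measurement therefore matches the stated aim, and neither the ion monitoring nor the calculation needs changing. Proceed as planned, comparing percent parent remaining at 120 minutes between the two groups of eight rats.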